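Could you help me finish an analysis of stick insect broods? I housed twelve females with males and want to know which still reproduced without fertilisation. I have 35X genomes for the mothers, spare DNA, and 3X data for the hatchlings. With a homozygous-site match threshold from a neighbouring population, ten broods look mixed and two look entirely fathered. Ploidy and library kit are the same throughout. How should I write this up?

Leave those two broods unclassified for now. Shallow sequencing can make certain genotypes mismatch their own DNA enough to suggest a father, even with kit and ploidy held constant. Whether your insects do this is unknown, so test it.

Make one to three new libraries from each mother's spare DNA, following the hatchling protocol at 3X. Subsampling existing reads would miss library variation. Score each against her deep genotype and plot by female. Where replicates score low, recalibrate separately, because hatchlings matching them show no sign of paternal alleles. Where replicates score normally, keep your threshold.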